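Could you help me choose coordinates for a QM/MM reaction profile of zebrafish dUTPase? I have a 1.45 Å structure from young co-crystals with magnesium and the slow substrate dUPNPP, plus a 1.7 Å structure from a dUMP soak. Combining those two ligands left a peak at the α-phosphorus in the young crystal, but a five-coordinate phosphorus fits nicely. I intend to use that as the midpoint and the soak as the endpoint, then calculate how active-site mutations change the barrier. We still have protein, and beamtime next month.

First obtain a product structure by letting your dUPNPP co-crystals react to completion, because both your midpoint and your endpoint depend on it. dUMP produced there can stay in its just-inverted pose, even with no ordered magnesium or leaving group. Soaked dUMP can adopt a relaxed pose that vacates the new oxygen's position. That alone could explain your leftover peak, and you would be calculating barriers around an intermediate that the data never established.

1. Set up drops now under the original conditions. Never refresh the dUPNPP, as excess analogue can keep substrate bound.
2. Follow hydrolysis by assaying drops or by phosphorus-31 NMR. Allow roughly 3/k for 95% conversion, where k is the observed first-order constant. Freeze crystals at several ages, since they may not keep pace with solution.
3. Prove completion from the aged data alone. The β- and γ-phosphates must be gone from omit maps while the monophosphate stays clear. Use the phosphorus anomalous signal too, if you have it.
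4. Begin with ligand-free coordinates, let the omit density dictate the phosphate position, and reproduce it in several crystals.
5. Overlay this structure and your soak on the young crystal. Look for an oxygen landing in the peak, opposite the scissile bond.
6. Refit the young crystal with dUPNPP at q and aged-crystal dUMP at 1 − q, restraining both as tetrahedra. Get q from the leaving group, provided it departs once cleaved.
7. Look for outer phosphates weaker than the α-phosphate, excessive B-factors for them at full occupancy, and a diminished nucleophilic water. These favour a mixture, whereas apparent flatness and a good fit cannot distinguish the models.

If the mixture accounts for the map, drop the five-coordinate model as an experimental anchor. Run the chemical step from substrate toward the aged phosphate pose, retaining metal and leaving group from the substrate model, and treat relaxation separately.

This pose difference is documented for just one enzyme, and the relaxation was inferred. Your product might relax or leave before freezing. If both preparations agree, either is a suitable reference.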